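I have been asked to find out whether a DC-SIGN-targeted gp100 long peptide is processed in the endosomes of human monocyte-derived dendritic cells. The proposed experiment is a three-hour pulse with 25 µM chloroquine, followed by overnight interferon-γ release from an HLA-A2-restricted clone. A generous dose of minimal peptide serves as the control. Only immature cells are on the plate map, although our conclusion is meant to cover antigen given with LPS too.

What would a lower response tell me? Less than I'd like, because chloroquine can reduce HLA-A2 on these cells at this very exposure while the peptide control looks normal. The evidence is slim, and the loss may or may not matter for scarce processed antigen, but this plate couldn't even detect it. I'll add drug and vehicle wells to stain for HLA-A2 and viability at three hours.

The map also needs a second half, with 100 ng/ml LPS added alongside the antigen. DC-SIGN-targeted presentation can become sensitive to proteasome and cathepsin S inhibitors under those conditions. Both halves will get separate wells with 0.25 µM epoxomicin or 5 µM cathepsin S inhibitor, from 30 minutes before the pulse until the wash, and their own stains.

Where staining, viability and peptide responses are intact, I'll attribute inhibition to processing. Where HLA-A2 drops, I'll first try subsaturating peptide matched to the gp100 response. If that holds, I'll favor processing and seek independent confirmation. Otherwise I'll write only that presentation is drug-sensitive.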